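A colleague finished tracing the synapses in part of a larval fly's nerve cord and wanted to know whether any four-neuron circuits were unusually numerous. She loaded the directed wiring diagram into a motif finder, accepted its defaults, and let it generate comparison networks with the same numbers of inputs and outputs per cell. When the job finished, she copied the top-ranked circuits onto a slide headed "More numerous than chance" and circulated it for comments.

These circuits are only candidates until the result survives a rerun. The usual randomizer obtains each network by swapping connections in its predecessor. Thousands of samples may therefore cover a narrow range and make an ordinary circuit look exceptional.

She should launch four or more differently seeded chains, keep every network's tallies, and see whether the histograms, means, standard deviations and conclusions match. Any mismatch calls for more swaps before and between samples. If that fails, the slide should say that significance is unresolved.

The heading also needs checking. Her program may test each circuit's fraction of all connected four-neuron subgraphs. Because rewiring alters that total, a circuit can hold a larger share while being less numerous. She should test counts, as she intended, and show fractions alongside.

For the revision, I would ask for p = (b + 1)/(N + 1), with b of N networks reaching her tally, Bonferroni-corrected for every circuit screened. She should show its range across chains and group circuits whose tallies move together.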